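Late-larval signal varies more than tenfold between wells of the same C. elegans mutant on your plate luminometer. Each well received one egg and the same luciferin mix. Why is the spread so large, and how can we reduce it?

The likeliest cause is variable reporter expression, especially if luciferase is on an extrachromosomal array or is partly silenced. Brightness also rises steeply with growth, so a mutant that develops unevenly can give very different readings at the same clock time.

To separate these, align the traces on a molt and compare animals at the same stage, then inspect the wells. If the spread collapses, it was developmental timing. If normal-sized animals remain dim throughout, suspect the reporter, and check its GFP if it has one. Use an integrated, preferably single-copy, reporter, confirm that it is homozygous, and restart from a bright line or frozen stock if it has silenced.

Traces that start normally and then fall behind suggest arrest, sickness or too little food. Use eggs from well-fed young adults, and keep the bacteria mixed while dispensing, since feeding affects both growth and luciferin uptake. If dim wells follow rows or edges, check volumes and evaporation, and reread the plate rotated 180 degrees to see whether the pattern stays with the reader.

Run the wild-type reporter strain alongside, since a tight wild-type distribution points to the mutant line. If you only need molt timing, the spread may not matter. Log-transform each trace, subtract its own trend, and keep dim animals whose dips are clear, because excluding them could bias your result.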